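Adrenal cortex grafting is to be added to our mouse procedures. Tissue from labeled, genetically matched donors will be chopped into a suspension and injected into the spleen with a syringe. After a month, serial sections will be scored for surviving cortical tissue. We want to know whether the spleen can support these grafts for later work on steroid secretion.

1. Begin with 0.7 mm pieces and a 20G needle. A fine suspension is easier to inject, but mouse thyroid at 0.2 mm through a narrow needle vanishes from the spleen within a month, while 0.5–0.7 mm pieces through wider needles last.
2. Prepare a 0.2 mm comparison batch. The thyroid findings differ among labs, and they give a reason to check adrenal tissue without predicting its behavior.
3. Inject equal masses of both batches through the same gauge, 20G. Changing the needle as well would leave you unable to separate size from delivery.
4. Section some spleens after one day. Fragments already missing point to delivery or retention.
5. Score the others at four weeks. Disappearance of only the small fragments points to size, and similarly good survival makes either acceptable.
6. Inspect graft centers, because thick tissue can run short of oxygen and necrosis would favor cutting smaller.

Keep the coarse preparation as the provisional standard, and complete this comparison before judging the spleen unsuitable.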